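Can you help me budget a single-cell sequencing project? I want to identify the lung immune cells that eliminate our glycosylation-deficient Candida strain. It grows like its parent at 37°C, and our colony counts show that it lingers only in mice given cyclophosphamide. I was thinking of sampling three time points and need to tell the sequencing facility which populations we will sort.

Hold the booking until you know immune cells are responsible. Your strain might stall near 38°C, which mice approach nightly, and cyclophosphamide could rescue it through about 1°C of cooling. Evidence for this is sparse, but checking is comparatively cheap. Measure mutant growth relative to parent at 36, 37, 38 and 39°C, and record day and night core temperatures with and without drug. If untreated temperatures disadvantage the mutant, repeat with treated mice warmed to control levels. Fund the sequencing if rescue survives warming, or if relative growth and viability never fall.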